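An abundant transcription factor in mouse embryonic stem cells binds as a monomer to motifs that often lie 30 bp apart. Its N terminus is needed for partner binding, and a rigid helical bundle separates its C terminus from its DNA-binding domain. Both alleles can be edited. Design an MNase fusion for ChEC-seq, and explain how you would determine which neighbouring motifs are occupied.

**Model answer:** The available attachment point stands away from the target. Any tethered catalyst must cross such a gap before it can act, so tightening the tether for precision risks losing activity.

Here the bundle may hold MNase clear of DNA, making bound motifs appear unbound. This is a suspicion drawn from limited yeast evidence: C-terminally tagged Rap1 cuts with 33 linker residues but not detectably with 8, probably owing to distance.

I would therefore tag the C terminus using the established 33-residue linker, including triple FLAG, and MNase residues 83–231. Shortening does not reliably sharpen cuts even when cleavage survives. I would confirm calcium-dependent cutting against free nuclear MNase, testing any short version only beside the long one. Resolution would come from learning the single-site pattern at isolated, aligned motifs, then mutating each neighbour separately.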